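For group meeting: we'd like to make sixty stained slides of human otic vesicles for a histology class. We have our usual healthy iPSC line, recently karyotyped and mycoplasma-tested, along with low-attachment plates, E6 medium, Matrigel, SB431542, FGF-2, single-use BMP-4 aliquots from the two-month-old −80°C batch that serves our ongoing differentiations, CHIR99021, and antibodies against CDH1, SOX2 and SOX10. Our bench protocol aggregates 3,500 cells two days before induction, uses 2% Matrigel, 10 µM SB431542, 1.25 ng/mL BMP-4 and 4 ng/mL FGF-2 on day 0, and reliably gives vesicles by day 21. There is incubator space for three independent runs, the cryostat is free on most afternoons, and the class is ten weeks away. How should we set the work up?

Sixty slides is a small demand on this protocol. A vesicle around 100 µm across spans about eight 12 µm sections, and an aggregate usually carries several vesicles at different depths. If we cautiously allow five good sections per productive aggregate, we need about a dozen such aggregates. One 96-well plate takes only about 340,000 cells and would cover us even if just a quarter of the wells delivered. With several aggregates in each block, as is usual, most sections should catch a vesicle.

Time looks similarly generous. Aggregation and differentiation take 23 days, and fixing, cutting and staining add perhaps another week or ten days. That puts finished slides at about week five, or week six if the cells need expanding first.

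The likeliest biological weak point is BMP-4, since at 1.25 ng/mL a modest loss of activity could shift the surface ectoderm away from an otic fate. However, two months at −80°C in single-use aliquots should cost little, and the same batch is supporting our current differentiations. The right dose also varies between lines, but this is our usual, recently checked line, so we see no reason to titrate again.

Could we show students the wrong structure? Neural epithelium expresses SOX2, neural crest expresses SOX10, and epidermal cysts express CDH1, but a CDH1-positive epithelium around a lumen with both nuclear markers is convincing enough for teaching, given a protocol we know. Fading should also be slight over a few weeks of ordinary cold, dark storage.

We'll therefore use the bench protocol unchanged, including its usual CHIR99021 step, and start the three runs about a week apart, one plate each. We'll fix at day 21, section on free afternoons, and stain for CDH1, SOX2 and SOX10, taking the best sixty slides from whichever runs supply them. Even the last run should be finished around week eight.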